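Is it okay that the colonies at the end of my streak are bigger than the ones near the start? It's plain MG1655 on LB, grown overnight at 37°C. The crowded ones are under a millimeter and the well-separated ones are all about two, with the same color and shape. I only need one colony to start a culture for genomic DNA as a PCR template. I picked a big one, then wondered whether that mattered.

Yes, that's completely normal, and a big, well-separated colony was the right one to pick. Crowded colonies compete for nutrients and stay small, while isolated ones have more agar to draw on. About two millimeters with uniform color and shape is just what you'd expect from MG1655 overnight on LB, and the size difference has no bearing on your DNA.

Grow it overnight in 3 to 5 mL of LB without antibiotic at 37°C with shaking, then extract from about 1 mL. Around 1 to 10 ng of genomic DNA is plenty per PCR.

If you only need a short, routine amplicon, you can also skip the extraction. Suspend a little colony in 50 µL of water, heat at 95°C for ten minutes, spin briefly and use 1 µL of the supernatant.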